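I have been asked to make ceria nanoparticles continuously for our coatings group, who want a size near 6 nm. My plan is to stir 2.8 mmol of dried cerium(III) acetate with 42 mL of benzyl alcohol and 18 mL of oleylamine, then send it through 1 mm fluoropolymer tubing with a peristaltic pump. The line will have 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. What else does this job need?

It needs a second feed, because this mixture clogs the tubing when pumped alone. Water prevents that. My instinct would be to rule water out at 180 °C, but it keeps this synthesis flowing even as it boils.

I will join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, so that the mixture enters the heat as droplets. Since there will be steam, I will clamp the outlet in a vented bottle behind a shield in the hood. My 60 mL should take half an hour. Three washes with ethanol and cyclohexane, followed by vacuum drying at room temperature, should leave about half a gram of powder, roughly four fifths of it oxide.

My bench neighbor asks, "Can you really count on that with the water boiling away in there?"

Yes. This is the feed and reactor in which it works, and my volume is well below the roughly 200 mL it is known to handle. Whether steam helps or the droplets alone suffice is unsettled, but the settings are the same either way. I am fitting the water line.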